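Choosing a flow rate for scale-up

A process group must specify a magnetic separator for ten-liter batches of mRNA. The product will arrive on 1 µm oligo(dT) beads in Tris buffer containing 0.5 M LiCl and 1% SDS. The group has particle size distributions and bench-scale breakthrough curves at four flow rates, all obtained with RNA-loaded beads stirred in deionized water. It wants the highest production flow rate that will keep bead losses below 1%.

The flow rate must rest on capture measured in the process buffer, so these curves need repeating. Water seems a conservative test medium because salt screens the repulsion between charged particles. Yet RNA-loaded beads can agglomerate in water within minutes, despite vigorous stirring, reaching roughly 3–6 µm depending on concentration. In the salty SDS buffer they stay near 1.1 µm. RNA probably links them and SDS probably protects them, although the mechanism is unconfirmed. Because agglomerates are easier to capture, a flow rate chosen in water may let production beads escape.

Suspend loaded beads in process buffer and probe-sonicate before each run, starting with one minute at 50 kW/m³ for 0.4 L. Beginning at the highest bead concentration, measure size immediately and every five minutes throughout separation, and confirm single beads by microscopy. Sonicate again if size drifts.

Find the highest flow at which cumulative loss stays below 1% at the intended bead load. Scale from that value, preserving fluid velocity, field, matrix type, depth and load per matrix volume. Check real lysate, wash and elution buffers separately.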